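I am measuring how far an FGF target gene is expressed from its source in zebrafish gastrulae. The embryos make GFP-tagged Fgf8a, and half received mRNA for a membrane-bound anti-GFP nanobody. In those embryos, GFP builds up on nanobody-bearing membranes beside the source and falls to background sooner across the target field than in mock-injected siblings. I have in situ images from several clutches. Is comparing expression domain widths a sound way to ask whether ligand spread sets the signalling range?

Yes, compare the widths. The thing to rule out with any nanobody trap is that it never held the ligand. That can happen even with a suitable tag: a worm muscle trap that catches Wnt fails to collect visible EGL-17::YPET. When there is no sign of capture, an unchanged phenotype says nothing about spread, and expressing the ligand's own receptor in a bystander tissue becomes a useful alternative.

You have already seen ligand building up on the nanobody-bearing membranes and a shorter distribution across the responding cells. Those observations show capture and depletion for your ligand in your embryos, so there is no reason to change binders.

Match embryos by stage and orientation, and code the images so that you measure blind. Apply one boundary criterion throughout, measure from the source to the edge of expression, and obtain one width per embryo. Compare treatments with clutch included as a blocking factor, and report the difference with its confidence interval. A narrower domain would support the idea that Fgf8a spread sets this gene's range.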